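Four deuterium atoms on a ring let you follow nicotinic acid into the coenzyme NAD+. Now block the normal pathway in a mouse. The dose can still raise NAD+, but the increase is unlabelled, probably because an enzyme exchanges rings along the way. Count only labelled molecules and you miss it.

You wanted to detect production, and your method quietly insisted that the ring survive as well. Keep that hidden condition in mind as we change subjects.

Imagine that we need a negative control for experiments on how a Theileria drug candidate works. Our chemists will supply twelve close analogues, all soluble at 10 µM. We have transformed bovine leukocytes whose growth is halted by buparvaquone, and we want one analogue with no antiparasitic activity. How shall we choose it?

You may want to pick whichever leaves the culture thriving. But then you are inferring that nothing happened because one expected sequel is missing, and effects can occur without their sequels. Just as NAD+ can rise without label, parasites can dwindle without host arrest. Your supposedly inert control could be active, and you might dismiss the very effects it shares with the candidate as irrelevant.

This uncoupling does occur. A compound can bring Theileria load down about as far as buparvaquone, yet the leukocytes keep dividing normally for days. Perhaps the remaining parasites are enough, but we don't know.

So look at the parasite. Treat for 48 hours at 10 µM, alongside vehicle and 50 ng/mL buparvaquone. Stain with DAPI and a parasite nuclear marker, and score at least 50 cells per condition in three experiments. Choose an analogue only if parasite nuclei per cell stay at the vehicle level.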